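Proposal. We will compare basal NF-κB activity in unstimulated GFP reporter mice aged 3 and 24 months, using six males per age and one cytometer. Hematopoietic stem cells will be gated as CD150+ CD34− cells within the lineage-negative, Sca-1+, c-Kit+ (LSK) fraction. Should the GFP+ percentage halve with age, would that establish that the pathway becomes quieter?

Review. This infers activity from the occupancy of a pool that has an exit. Occupancy drops when departures accelerate, even if arrivals increase. Drugs that stimulate cellular recycling, for instance, can lower its marker LC3, because recycling also destroys the marker.

Your exit is differentiation. Strongly activated old cells may leave the gate, while weakly active ones may stay below detection. Neither explanation is demonstrated, but the GFP+ percentage can fall in old stem cells while basal signaling rises, so your conclusion could be backward.

Please rest the claim on fresh-cell measurements: phospho-p65 (Ser536) in pooled LSK cells, with Il6 mRNA and surface IL-6R and TLR4 in stem cells. Before interpreting GFP, test induction for eight hours with 200 ng/ml LPS plus 1 µg/ml Pam3CSK4, and compare replating of GFP+ and GFP− stem cells at each age. Higher endogenous readouts, preserved induction and a larger replating deficit in old positives would support loss of activated cells. Claim a quieter pathway only if the endogenous readouts also drop.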